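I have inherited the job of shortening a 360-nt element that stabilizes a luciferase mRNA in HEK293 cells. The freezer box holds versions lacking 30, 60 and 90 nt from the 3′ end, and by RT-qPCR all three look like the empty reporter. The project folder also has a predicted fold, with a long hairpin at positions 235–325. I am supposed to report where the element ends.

First I must cut past the entire hairpin, ending constructs at 232, 225 and 218. All three existing versions keep some or all of it beside a new junction, where it could mispair with the core even if it is dispensable. Their failures may therefore share one artifact. I'll take the boundary from the shortest reproducibly active construct, even if longer ones fail, and stop only when deeper cuts, including removal of the next whole domain, stay inactive. How often activity returns is unknown. If it never does, I'll keep the conventional boundary.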